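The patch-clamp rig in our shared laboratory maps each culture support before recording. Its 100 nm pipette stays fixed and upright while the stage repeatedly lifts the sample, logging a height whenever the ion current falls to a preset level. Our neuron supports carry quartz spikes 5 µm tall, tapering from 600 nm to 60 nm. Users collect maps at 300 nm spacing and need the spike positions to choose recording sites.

1. Treat flat regions as unverified. Nearly vertical spikes block so little current that the stage may keep rising until the floor nears the pipette.
2. Incline both pipette and approach motion to about 33° above the support, because walls register better when the aperture faces them.
3. Retract farther than height/sin 33°, here 9.2 µm, to clear isolated spikes.
4. Rotate the data into support coordinates, because angled maps distort positions.
5. Verify detection on a known array and inspect it for damage, since evidence for this effect is limited.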